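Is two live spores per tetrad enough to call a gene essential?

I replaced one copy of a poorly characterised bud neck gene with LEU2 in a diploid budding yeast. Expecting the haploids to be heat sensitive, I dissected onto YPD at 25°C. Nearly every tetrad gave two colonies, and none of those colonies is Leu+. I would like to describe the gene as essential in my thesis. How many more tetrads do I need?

Best answer: Change the plates before adding tetrads. So far you have shown death on YPD at 25°C, and rich medium is not always the gentlest choice. W303 spores lacking the cytokinesis gene HOF1 die under those very conditions, yet most grow at the same temperature on synthetic glucose medium. That is one gene in one background, with no known mechanism, so test whether yours behaves similarly.

Make synthetic complete agar with 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and complete supplements per litre. Leave the leucine in so that wild-type sisters grow as controls. Divide tetrads from one sporulation between this and YPD, each at 25°C and at a cooler temperature. Wait four to seven days, or longer if tiny colonies are still emerging.

For each condition, divide Leu+ colonies by Leu− colonies. Full recovery gives about one. If mutants appear, use the best condition for all later handling, and promptly freeze several typical small ones, since unusually vigorous colonies may carry suppressors.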